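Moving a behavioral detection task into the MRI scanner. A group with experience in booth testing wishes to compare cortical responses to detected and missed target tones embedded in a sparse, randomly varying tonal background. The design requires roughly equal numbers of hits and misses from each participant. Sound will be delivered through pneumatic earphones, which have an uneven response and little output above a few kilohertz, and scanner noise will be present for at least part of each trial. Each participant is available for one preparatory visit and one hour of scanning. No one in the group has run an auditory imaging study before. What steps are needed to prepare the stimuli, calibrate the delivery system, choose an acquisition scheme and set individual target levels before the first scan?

Use sparse acquisition, with roughly 2-second volumes every 10 seconds, sounds in the gaps, and acquisition 4 to 5 seconds after the target. Continuous scanning yields more trials but adds masking.

Keep tones within about 300 to 2500 Hz, with a protected gap around the target. This narrow range can make the target much harder to pick out, so allow for thresholds roughly 20 dB above broadband booth values, and check by piloting. Measure the earphones through their full tubing on an ear simulator, equalize, check distortion and confirm adequate hearing protection.

At the preparatory visit, train participants and estimate their 50% detection level using the final masker, those earphones and recorded scanner noise. Recheck in the bore, then adjust only between runs, comparing hits and misses at matched levels.

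Aim for about 200 trials, including 20% without targets, and delay button presses with a response cue. Pilot the whole session on a colleague first.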